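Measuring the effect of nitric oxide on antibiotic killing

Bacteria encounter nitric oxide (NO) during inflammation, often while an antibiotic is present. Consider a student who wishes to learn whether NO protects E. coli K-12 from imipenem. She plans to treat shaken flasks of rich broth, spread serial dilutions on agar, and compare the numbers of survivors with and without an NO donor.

The choice of medium can decide the answer. In E. coli and Salmonella, the same NO dose gives marginal protection in rich broth and survival of most of the population in minimal glucose medium. The student should therefore use both.

**Cultures.** Grow cells in LB with 4% glycerol and in minimal E salts with 0.4% glucose. Use log-phase cells, since imipenem kills nongrowing cells poorly. A reasonable start is OD600 0.6, followed by a roughly 50-fold dilution into the same medium.

**Treatments.** Divide each culture among four flasks: untreated, 750 µM spermine NONOate, 12.5 µg/ml imipenem, and the combination. Prepare two further broth flasks with 50 µM CCCP, one containing imipenem. This uncoupler protects in rich broth and serves as the positive control.

**Counts.** Plate before treatment and, initially, after 2.5 hours. Divide the later count by the earlier one. Within each medium, compare the fraction surviving imipenem with the fraction surviving the combination.

**Controls.** Troubleshoot if the antibiotic fails to kill or CCCP fails to protect. Use less donor if it kills on its own. When only CCCP protects, confirm that NO was delivered before accepting the negative.

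**Scope.** The effect is established for one strain per species with this drug, donor and dose. A likely contributor is that broth-grown cells better maintain the proton motive force under NO and so remain vulnerable, although fuller growth arrest in minimal medium could also account for it. This experiment does not distinguish the two.

**Conclusions.** Clear protection in broth is sufficient to show that the effect exists, and if both media show it, later work can stay in broth. If protection is much stronger in minimal glucose, report medium-dependent tolerance and name the medium beside each result.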